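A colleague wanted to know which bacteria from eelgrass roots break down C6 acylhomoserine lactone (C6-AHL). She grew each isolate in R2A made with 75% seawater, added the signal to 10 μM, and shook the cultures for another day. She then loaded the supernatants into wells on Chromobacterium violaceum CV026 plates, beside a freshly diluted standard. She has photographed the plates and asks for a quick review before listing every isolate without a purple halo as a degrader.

The signal spent a day in seawater R2A, and her standard did not. That medium, like seawater casamino acids medium, can abolish the halo without any cells, so every isolate could make her list. She should keep R2A for growth, then pellet 0.5 mL, remove all the medium, and resuspend the cells in 0.5 mL of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. After overnight shaking at 30°C, she can plate the supernatants. A missing halo counts only if AHL incubated alongside in cell-free PBS still gives a clearly purple one.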